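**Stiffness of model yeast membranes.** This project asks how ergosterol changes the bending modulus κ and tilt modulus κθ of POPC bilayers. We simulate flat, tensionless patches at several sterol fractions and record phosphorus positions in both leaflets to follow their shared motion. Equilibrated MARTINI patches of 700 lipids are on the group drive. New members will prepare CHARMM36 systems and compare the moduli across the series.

1. Estimate the decoupling wavevector qd, beyond which the leaflets no longer undulate together, for each composition in CHARMM36. The stored patches may be too small, because qd depends on force field. DPPC's is about 1.1 nm⁻¹ in MARTINI but 0.82 in CHARMM36. Sterols can also shift it substantially, so these values are only starting guesses.

2. Choose a box side L giving at least four distinct nonzero magnitudes q = (2π/L)√(i² + j²), with integer i and j, below 0.9qd. Three parameters must be fitted, and simulation time cannot replace absent modes.

3. Begin near 1,800 lipids and plan on microsecond-scale runs when seeking 5% precision, since atomistic undulations are slow. This size is borrowed from limited DPPC evidence and needs checking here.

4. Compute C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflets' height amplitudes, and fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Let qd vary for every mixture, or changes in coupling could masquerade as changes in stiffness.

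5. Repeat step 2 with the fitted qd, enlarging any box that falls short.

6. Compare equal-magnitude modes and vary the fitting window, because a sterol effect must exceed those uncertainties.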